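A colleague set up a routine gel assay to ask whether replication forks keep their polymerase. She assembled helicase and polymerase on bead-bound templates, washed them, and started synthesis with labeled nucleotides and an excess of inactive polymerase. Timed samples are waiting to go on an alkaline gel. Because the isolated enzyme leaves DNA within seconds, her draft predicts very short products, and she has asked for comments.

That prediction overlooks the helicase, which can retain a polymerase for minutes and may itself be stabilized by inactive copies. Products could lengthen. She should add buffer-only and concentration-matched active-polymerase reactions, and ensure that the mutant is saturating and exonuclease-deficient. Equal gains with both proteins suggest stabilization. Shorter products with the mutant need care, because gels sum synthesis across pauses. If products grow normally, then stop near the total length reached by unchallenged washed forks, the mutant probably entered after the resident left, which does not establish displacement.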